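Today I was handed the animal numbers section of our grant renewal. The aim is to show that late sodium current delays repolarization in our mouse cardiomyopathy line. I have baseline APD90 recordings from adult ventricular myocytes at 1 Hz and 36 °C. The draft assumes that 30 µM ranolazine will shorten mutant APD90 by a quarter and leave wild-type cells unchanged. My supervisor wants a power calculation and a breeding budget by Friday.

I can't calculate numbers until I fix both assumptions. Ranolazine at that concentration should lengthen mouse APD90, even with late current inhibited. I was tempted to dismiss off-target effects because IKr hardly matters in mice, but other currents are presumably involved. We could breed all those animals and wrongly reject our hypothesis.

I'll build the aim around the more selective eleclazine, at 10 µM. I also can't enter zero for wild types. They shorten too, apparently because basal late current contributes, and their percentage change may resemble the mutants'. Detecting a difference between genotypes could take far more mice than detecting shortening.

There is too little evidence to borrow an effect size, so I'll request a pilot covering both genotypes, with time-matched vehicle and voltage-clamp confirmation of block. Each cell gives me 100 × (drug APD90 − baseline APD90)/baseline APD90. I'll average within each mouse, then power the eleclazine-versus-vehicle comparison from the mean difference and the variation between animals. Friday's budget will be marked provisional.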